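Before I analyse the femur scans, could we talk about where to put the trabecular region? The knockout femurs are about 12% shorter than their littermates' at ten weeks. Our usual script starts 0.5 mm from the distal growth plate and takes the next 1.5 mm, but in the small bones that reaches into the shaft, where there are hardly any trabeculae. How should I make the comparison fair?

I'd scale both the offset and the length of the region to each femur, so that you sample the same anatomical part of every bone.

1. Measure each femur's length and convert your usual settings to percentages of the control mean. If controls average 15 mm, the region starts at 3.3% and spans 10%. A femur 12% shorter then gets a 0.44 mm offset and a 1.32 mm region.
2. Align the bones along their long axes and use the same growth plate landmark throughout.
3. Check a few of each genotype to confirm that the region clears the primary spongiosa and ends within the metaphysis. If it doesn't, adjust the percentages for everyone, then fix them before the full analysis.
4. Keep the threshold and contouring rules identical, and report BV/TV, thickness, number and separation alongside femur length. Raw bone volume will depend on region size.

Scaling only pulls the far boundary back by about 0.24 mm, so the knockouts may still run out of trabeculae. Plotting BV/TV slice by slice against percentage of bone length will show whether they have less bone throughout or a network that ends earlier, which is a phenotype in itself.

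If your scans cover only the distal end, caliper or scout view lengths will do. The L5 vertebral body makes a good second site if the result depends on region placement.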